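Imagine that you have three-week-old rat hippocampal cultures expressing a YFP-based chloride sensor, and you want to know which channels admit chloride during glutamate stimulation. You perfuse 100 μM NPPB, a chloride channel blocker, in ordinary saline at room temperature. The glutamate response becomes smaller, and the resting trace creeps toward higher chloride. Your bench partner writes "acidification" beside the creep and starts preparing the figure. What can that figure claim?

An electrophysiologist would notice at once that nobody controlled or measured the voltage of these cells. NPPB can depolarize neurons, and it leaves some chloride routes open. Write down the level toward which those routes pull chloride: [Cl]out × 10^(Vm/59), with Vm in millivolts. With 140 mM outside, you get about 9 mM at −70 mV and about 13 mM at −60 mV. So a chloride channel blocker can raise chloride.

How do we find out whether it has? We first establish a quiet baseline with tetrodotoxin and the same vehicle, then give NPPB alone for three to four minutes, until the ratio settles. That displacement is a result in itself, and the plateau becomes our starting point for glutamate responses.

Now come the two steps I most want you to remember. Take away the supply, replacing all but about 8 mM of bath chloride with gluconate, and give NPPB again. Influx should vanish, whereas a surviving signal points to acid or optics. Since the swap can disturb pH too, check with a pH indicator. Then measure the voltage in current clamp, with NPPB, with glutamate and with the pair. If glutamate still reaches its usual voltage, its smaller chloride response is not simply weaker excitation.

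Next, use gramicidin patches, which preserve internal chloride, to find the resting and chloride reversal potentials. Chloride flows inward only above reversal, so young or chloride-loaded neurons may behave differently. Ask whether 20 mM potassium for a minute reproduces the creep, remembering that it also hampers the exporter KCC2.

Last, compare several imperfectly selective drugs, keeping baseline, peak and recovery apart. A KCC2 inhibitor such as DIOA can resemble NPPB on baseline and recovery while sparing the peak.

The voltage explanation for NPPB remains unproven, and intact tissue may differ. Clamping the voltage during application would put it to the test.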